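A liver researcher would naturally assume that cells staining for the enzyme that activates carbon tetrachloride will be injured by it. Yet certain mutant mice retain some stained cells and show no detectable damage, possibly because those cells activate too little.

A microbiologist might similarly assume that a gene works if its variable repeat leaves the reading frame intact. But one added amino acid can disable the enzyme, and nobody knows why. Both mistake a prerequisite for the outcome, and so predict too much.

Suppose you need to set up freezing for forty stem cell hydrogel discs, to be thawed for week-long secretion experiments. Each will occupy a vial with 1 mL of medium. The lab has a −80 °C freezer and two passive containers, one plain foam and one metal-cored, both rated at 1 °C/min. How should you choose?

The tempting test, next-day viability, is another prerequisite, and could approve discs that later secrete poorly, stall and lose cells. Fast cooling is probably responsible, and such containers can differ about threefold in cooling time. Choose as follows.

1. Put a logging probe in 1 mL of medium, with the other slots loaded as intended.
2. Record about four runs per container, aiming for 30 minutes from −10 to −40 °C.
3. Compare pilot discs with unfrozen ones at 24 and 96 hours for death, total cells and secretion.
4. Adopt a container that passes both tests, and fix its load and shelf.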